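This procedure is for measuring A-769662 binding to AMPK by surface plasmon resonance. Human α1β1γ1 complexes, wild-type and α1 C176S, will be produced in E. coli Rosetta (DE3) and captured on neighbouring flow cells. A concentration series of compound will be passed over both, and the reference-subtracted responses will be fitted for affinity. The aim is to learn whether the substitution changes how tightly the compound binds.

Binding at the A-769662 pocket depends partly on phosphorylated β1-Ser108, which stabilises the site. Wild-type from this host is roughly 60% phosphorylated there, and C176S has no detectable phosphate. These levels come from separate preparations, so measure your own. Untreated mutant is expected to activate poorly with the compound alone, and a weaker sensor response could likewise reflect missing phosphate. Equal capture levels do not control for this.

1. Check that the substituted residue is Cys176, two positions beyond the conventional Thr172, so that the intended variant goes on the chip.
2. Purify both complexes in parallel. Blot for pSer108, pThr172 and total β against CaMKK2-treated wild-type, which shows that detection works. Expect pSer108 in wild-type only. Dephosphorylate both if both have it. If neither has it, the mutation is unnecessary for removing it.
3. Assay the mutant in solution with A-769662 plus AMP. The combination activates untreated C176S synergistically, so it tests function without relying on the sensor signal.
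4. Match phosphorylation before capture, as this decides whether the affinities are comparable. First try CaMKK2 and MgATP on both until pThr172 and pSer108 plateau, or dephosphorylate both to study the unphosphorylated state. Exchange them into the same running buffer.
5. Verify occupancy by mass spectrometry where available, because the substitution could affect antibody binding.
6. To examine Ser108 separately, treat C176S with ULK1 and MgATP, initially for 30 minutes, and confirm pSer108 without pThr172. Run it beside a sample without ULK1 and an S108A control, since ULK1 modifies other sites too. Keep to β1, preferably unmyristoylated, because ULK1 will probably give less pSer108 on myristoylated β1 and none detectable on β2.

Report an affinity difference as an effect of the substitution only when it persists between surfaces with matched phosphorylation.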